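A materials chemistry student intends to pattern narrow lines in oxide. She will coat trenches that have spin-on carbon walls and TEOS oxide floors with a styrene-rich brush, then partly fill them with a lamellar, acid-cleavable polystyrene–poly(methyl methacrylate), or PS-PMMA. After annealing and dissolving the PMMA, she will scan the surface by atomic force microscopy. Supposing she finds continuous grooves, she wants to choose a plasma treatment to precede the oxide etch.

**1. Would continuous grooves show that the oxide is exposed?**

No. The tip can jam between the walls or land on polymer. In underfilled 75 nm round holes with these walls, floors and brush, cylinder-forming acid-cleavable PS-PMMA leaves tens of nanometers of polymer beneath the opening. Whether trenches do likewise is an open question, but such a layer would survive a brief clean and block her oxide etch.

**2. What should she measure instead?**

She should measure the floor residue in a few transmission electron microscope cross-sections, cut from both assembled trenches and trenches given only the brush.

**3. How do those sections set the treatment?**

If just a thin brush remains, she keeps her normal clean. If both samples carry thick residue, she rinses the brush more thoroughly and sections again. If only the assembled sample does, she divides its residue thickness by the oxygen etch rate inside the grooves and adds overetch. After confirming that enough mask will survive, she runs a directional oxygen etch for that time.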